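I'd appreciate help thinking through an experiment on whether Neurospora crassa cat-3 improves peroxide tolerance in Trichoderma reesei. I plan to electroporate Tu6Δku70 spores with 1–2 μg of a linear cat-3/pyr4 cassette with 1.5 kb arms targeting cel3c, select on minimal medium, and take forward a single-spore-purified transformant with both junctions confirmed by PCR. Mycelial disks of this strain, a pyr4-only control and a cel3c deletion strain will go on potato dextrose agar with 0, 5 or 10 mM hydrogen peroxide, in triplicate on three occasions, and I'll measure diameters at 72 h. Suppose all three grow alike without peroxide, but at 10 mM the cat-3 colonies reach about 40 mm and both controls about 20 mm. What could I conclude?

Colony diameter at 72 hours reflects both the delay before growth starts and the subsequent extension rate. Equal growth without peroxide argues against general vigour, while the two controls account for pyr4 restoration and loss of cel3c. If cat-3 did nothing, all three strains should reach about 20 mm at 10 mM.

A chance mutation in the single transformant could give the same pattern. However, it would have to double the diameter under peroxide, leave ordinary growth untouched, and arise in a clone never selected with peroxide. Such mutations are rare, and the ku70 deletion suppresses ectopic integration. An introduced catalase producing precisely its expected phenotype is much more likely. Repeated plates cannot exclude a clonal quirk, but a second independent transformant would cheaply do so.

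Peroxide also decays in agar and is consumed by the inoculum, so the colonies do not experience 10 mM throughout. Decay in the medium affects all strains alike on matched plates and cannot explain a twofold difference. Faster clearance around the cat-3 disks could, but that is how a catalase confers tolerance. It means only that the advantage may reflect earlier recovery as well as faster extension, which daily measurements would distinguish.

The reasonable conclusion is that the cat-3 cassette improves the peroxide tolerance of T. reesei in this plate assay, roughly doubling colony diameter at a nominal 10 mM without an evident growth cost. Increased peroxide breakdown is the likely mechanism, which a catalase activity assay would confirm. Tolerance of other oxidants or fermentation conditions would need separate testing.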